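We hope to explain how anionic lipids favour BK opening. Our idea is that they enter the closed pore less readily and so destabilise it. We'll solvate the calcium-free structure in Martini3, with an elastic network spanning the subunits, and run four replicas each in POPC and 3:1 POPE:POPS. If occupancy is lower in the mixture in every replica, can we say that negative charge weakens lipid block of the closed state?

Your claim concerns one particular state, but the plan assumes that a stiffened starting structure will reach it. If restraints keep a model from completing a transition, all the replicas can stall at the same point and agree closely about the wrong state.

Calcium-free BK usually completes its closure in atomistic simulations by turning hydrophobic side chains inward and expelling water. With Martini3 it can remain wet, and the network is a possible reason. That wet pore, tentatively an intermediate, admits a few headgroups and does tend to hold fewer in POPE:POPS. You would be describing a small difference in headgroup visits as weakened block. The evidence is thin, but in a dry pore you should expect much more lipid and almost no difference between these membranes.

The composition effect can therefore depend on hydration, and your claim needs a water-excluded comparison. Repeat both membranes with the cavity water removed and a 1.1 nm radius sphere repelling water alone. Keep everything else identical, including backbone restraints near 1 kJ/mol/nm². Include pure POPE, since your mixture changes the neutral lipid as well as the charge. If the gap appears only with water present, assign it to the putative intermediate, and report that the dry, presumably fully closed pore doesn't show it.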